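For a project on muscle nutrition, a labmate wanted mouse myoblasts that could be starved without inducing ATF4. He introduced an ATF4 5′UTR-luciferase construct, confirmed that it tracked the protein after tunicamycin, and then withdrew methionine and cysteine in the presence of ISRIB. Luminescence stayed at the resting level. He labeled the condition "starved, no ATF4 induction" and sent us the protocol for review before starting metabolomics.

That label requires a Western under starvation itself. This stress induces the reporter weakly, and ISRIB can suppress it entirely while only partly lowering ATF4, even when the two agree under tunicamycin. The evidence comes from HEK293T cells, so he must check his myoblasts. He should measure light and protein simultaneously in resting (U), starved (S) and starved, ISRIB-treated (I) cultures, then calculate (S − I)/(S − U) for each. The label stands only if starvation clearly raises the band and ISRIB returns it to the resting level.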